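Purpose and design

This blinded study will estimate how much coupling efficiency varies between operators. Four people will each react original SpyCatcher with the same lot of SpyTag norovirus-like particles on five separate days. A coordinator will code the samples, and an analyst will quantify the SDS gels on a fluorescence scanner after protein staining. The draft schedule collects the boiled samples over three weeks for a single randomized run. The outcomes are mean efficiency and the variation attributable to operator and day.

**Change to the schedule.** Gels will be run on each reaction day. With these partners, prolonged storage of SDS-denatured samples inflates apparent efficiency. The basis is laboratory experience rather than a published dataset, and the dependence on time and temperature is not established, so we will not attempt a numerical correction. A single final run would bias the mean upward and confound reaction day with storage time. Coding and fluorescence detection offer no protection, because conjugate formed after boiling gives the same band as conjugate formed before it.

**Primary measurement.** The gel will be ready before the reactions end. The coordinator will code the tubes, boil them in SDS buffer and load them immediately in random order. For each lane, the analyst will calculate E = C / (C + U), where C is the conjugate signal and U is the uncoupled tagged capsid signal.

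**Eligibility of reserve samples.** Stored aliquots may replace failed lanes only if the following check passes.

1. On the first day, boil SpyCatcher and particles separately in SDS sample buffer, then mix them at the concentrations used in study samples. Any conjugate in this mixture must postdate boiling.
2. Boil a sample of a real reaction alongside it.
3. Divide both samples in two. Run one aliquot of each immediately, and run the other after three weeks at the temperature used for the reserves.
4. Calculate E for all four aliquots. An increase with storage indicates distortion. Reserves qualify only if the control stays free of conjugate and the fresh and stored reaction values agree.

If the check fails, a lost lane will be replaced by repeating the reaction.

**Analysis.** We will estimate mean efficiency and the operator and day components from the immediately loaded samples, noting that the day component includes variation between gels.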